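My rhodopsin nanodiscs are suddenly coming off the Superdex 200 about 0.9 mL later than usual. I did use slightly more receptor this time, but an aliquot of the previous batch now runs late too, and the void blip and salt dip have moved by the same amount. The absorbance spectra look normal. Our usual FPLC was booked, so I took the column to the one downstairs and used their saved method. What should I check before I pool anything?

Check the fraction collector's delay volume first, since that decides which tubes hold your peak. The discs are almost certainly fine: an equal shift in the void, salt dip and old batch points to the instrument or method.

See whether their method zeroes the volume before injection, then look for a larger loop, wider or longer tubing, or extra valves. Subtracting 0.9 mL should make your trace overlay the old one.

That offset is separate from the delay between detector and collector, so don't simply shift your pool by 0.9 mL. Measure A280 and A500 on fractions across the peak, under dim red light, and pool those with the strongest A500 and your usual ratio.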